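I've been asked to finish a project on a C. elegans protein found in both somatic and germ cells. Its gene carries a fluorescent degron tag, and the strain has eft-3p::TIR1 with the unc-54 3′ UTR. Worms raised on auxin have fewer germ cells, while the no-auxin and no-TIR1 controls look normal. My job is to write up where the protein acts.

I can't call this somatic yet. That driver can strongly deplete germline protein too, which my control phenotypes wouldn't reveal. Reports are mixed, so I'll check my own target. I'll measure its germ cell fluorescence at our dose, duration and stage, subtract untagged background, and divide by the similarly corrected signal in tagged worms lacking TIR1. Then I'll compare germline depletion (sun-1p) with intestinal (ges-1p) and sheath (lim-7p) depletion, measuring each likewise. I'll claim somatic action only if somatic depletion gives the phenotype while germline protein is preserved.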